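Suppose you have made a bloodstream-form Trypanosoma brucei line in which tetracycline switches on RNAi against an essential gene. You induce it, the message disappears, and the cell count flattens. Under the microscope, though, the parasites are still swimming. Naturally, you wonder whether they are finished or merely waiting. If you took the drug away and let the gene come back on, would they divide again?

Your most important decision comes before the wash, when you choose how much inducer goes in. The standard microgram per millilitre of tetracycline can be a several-hundredfold excess, and its leftovers could hold down cells that would otherwise recover.

Use doxycycline, and begin near 300 picograms per millilitre. Yes, it binds the repressor harder, but at that dose it washes out well enough. Tetracycline needs about two nanograms and has been described as less dependable between experiments. That advice comes from just one VSG line, so test yours. With tetracycline-free serum, run roughly threefold steps from 0.03 to 3 ng/ml, plus uninduced and routinely induced flasks. Keep the lowest dose that gives complete arrest on every occasion.

Now pulse for twelve hours, spin, wash in 20 ml, and resuspend without inducer, keeping selection on. Watch growth and message for at least three days, and don't be discouraged by a flat first day. Reinduce whatever grows to check for escape, and clone by dilution at washout, beside uninduced cells, to learn what fraction can return.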